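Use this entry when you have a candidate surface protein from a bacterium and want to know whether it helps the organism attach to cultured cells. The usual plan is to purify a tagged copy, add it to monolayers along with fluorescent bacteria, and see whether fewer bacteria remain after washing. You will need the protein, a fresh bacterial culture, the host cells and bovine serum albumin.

1. Measure binding of the tagged protein to intact bacteria and, separately, to host cells, for example by flow cytometry. This step matters most, because a protein that holds both can bridge them and reverse the assay. At 10 µg/ml, full-length Lp_0018 increases attachment of Lactobacillus plantarum WCFS1 to carcinoma cells roughly ten- to thirtyfold. Even a weak bacterial binder can double attachment.

2. Inspect treated bacteria for clumps, which could also inflate the signal.

3. Compare adhesion with the whole protein and with albumin before cloning anything. If your protein neither binds bacteria nor raises adhesion, keep it as the competitor.

4. Otherwise, remove the bacteria-binding region. For an oligopeptide-binding protein like Lp_0018, drop the N-terminal region and retain the substrate-binding domain. A predicted structure may help place the cut.

5. Repeat both binding tests. The fragment must still bind host cells to compete, and must have lost bacterial binding to avoid bridging. Move the boundaries if either test fails.

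6. Run fragment, whole protein and albumin in parallel, each at 10 µg/ml, with labeled bacteria at an OD600 of about 0.5. Incubate for one hour, wash three times with phosphate-buffered saline, and read fluorescence. Albumin sets the baseline, and the whole protein shows what truncation changed.

7. Allow for partial inhibition. The Lp_0018 fragment removes about a quarter to two thirds of adhesion on most carcinoma lines, but a line may not respond. Try a higher dose or another line before dropping a candidate.

8. Match the report to the evidence. If the fragment inhibits, you can write that it reduces adhesion, most likely by occupying sites the native protein uses. Writing that this proves the native protein is responsible goes too far, since other adhesins might use those sites. To make that claim, delete the gene and complement it.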